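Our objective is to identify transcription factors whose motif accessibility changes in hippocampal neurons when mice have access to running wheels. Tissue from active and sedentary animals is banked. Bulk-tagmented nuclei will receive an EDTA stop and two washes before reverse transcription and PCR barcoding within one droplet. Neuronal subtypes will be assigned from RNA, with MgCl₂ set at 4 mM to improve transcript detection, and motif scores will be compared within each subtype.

Motif scoring depends on reads falling in peaks. That fraction drops at 4 mM MgCl₂, apparently because Tn5 and free adapters persist despite washing. We will therefore premix an unamplifiable DNA duplex to sequester the transposase and a 3′-blocked complement of the adapter to prevent priming, at 1 µM and 0.5 µM in droplets, respectively.

These doses may need adjusting for our Tn5 load. Motif comparisons will begin only after a split preparation, analyzed at equal depth, shows an in-peak fraction near that at 2 mM and RNA counts matching additive-free 4 mM.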